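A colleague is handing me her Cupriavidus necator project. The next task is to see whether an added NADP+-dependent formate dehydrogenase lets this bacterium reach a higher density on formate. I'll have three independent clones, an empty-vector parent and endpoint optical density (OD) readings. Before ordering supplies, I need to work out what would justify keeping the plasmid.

I should order an antioxidant. In one evolved Yarrowia lipolytica lineage, this type of enzyme improves growth on formate only with protection from oxidative stress. That isn't established for my bacterium, so I'll test it. After confirming activity, I'll replicate all strains with 10 mg/L butylated hydroxytoluene and with matched acetone alone.

Why would the benefit disappear? Surplus NADPH might promote electron leakage or repress defenses. Alternatively, formate stress and NADPH shortage might limit growth independently. The explanation remains open, but my experiment is the same either way.

Labs also get conflicting answers about NADPH's effect on reactive oxygen species (ROS). I'll check mine using 20 µM dichlorofluorescin diacetate for half an hour, reading 485/535 nm fluorescence per OD. That won't identify a mechanism.

If treatment neither boosts clone growth nor pushes their ROS well beneath the untreated parent's, I'll change protectants. If ROS gets that low without an advantage, I'll pursue other bottlenecks. If clones lead only when protected, beyond replicate scatter, I'll keep the plasmid, try overexpressing superoxide dismutase, and reassay ROS.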